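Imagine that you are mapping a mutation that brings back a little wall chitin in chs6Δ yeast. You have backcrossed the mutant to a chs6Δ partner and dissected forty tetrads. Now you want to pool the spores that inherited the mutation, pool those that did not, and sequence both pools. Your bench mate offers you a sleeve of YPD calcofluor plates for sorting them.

Your map is only as good as that sorting. On YPD at 50 µg/mL, weak suppressors can look resistant and enter the wrong pool. At 100, trafficking defects can cause sensitivity without extra chitin. So sort on synthetic complete medium with about 50 µg/mL calcofluor, buffered with 70 mM potassium phosphate, pH 7.0, to stop precipitation. Cells reportedly make more chitin there. The evidence is slim, so first check that your parents separate. Score against dye-free plates, and confirm chitin in spores from each class before you sequence.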